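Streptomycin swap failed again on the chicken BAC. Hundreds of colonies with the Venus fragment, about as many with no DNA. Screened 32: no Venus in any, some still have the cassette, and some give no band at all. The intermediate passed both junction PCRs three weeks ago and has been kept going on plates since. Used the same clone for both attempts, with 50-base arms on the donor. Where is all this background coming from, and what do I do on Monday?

The background is most likely coming from your intermediate, which has had three weeks to accumulate cells that have lost rpsL function. Similar counts without DNA show that these escape selection regardless of the donor. Colonies retaining the cassette probably carry rpsL mutations, while those with no band probably have deletions that remove a primer site, though some could be failed PCRs. Junction PCR doesn't test whether rpsL works, and both attempts would have inherited the same problem.

On Monday, go back to the earliest stock rather than repeating the swap:

- Streak the glycerol stock, or your oldest plate, on kanamycin plus chloramphenicol. Include independent intermediates if you have any. Stay at 30 °C and keep selection for the Red plasmid, if you use one.
- Once colonies appear, grow 8 to 12 and spot dilutions on chloramphenicol with and without fresh streptomycin. Keep those with the fewest escapers, ideally one in 100,000 or fewer. If all grow freely, test the plates with a sensitive strain.
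- Check the best two or three for both junctions, absence of the wild-type band and an intact digest. Unmodified BAC copies also give resistant colonies. Freeze the good clones immediately.

Repeat the swap with two of them, keeping kanamycin on until induction and leaving it out afterwards. Use 200 to 500 ng of gel-purified Venus fragment and recover for three to four hours so that the sensitive ribosomes dilute out. Plate dilutions on chloramphenicol plus streptomycin, trying both your usual concentration and 500 µg/ml, with the no-DNA control alongside.

Poor recombination could be contributing too. Arms of 50 bases normally work, but check that they match the intermediate and avoid repeats, and test Red induction with a positively selectable control fragment. Extending them to 200 to 500 bases helps real swaps outnumber deletions.

If counts stay similar, screen pools of ten with a Venus junction PCR, since positives may still be there. If no intermediate is cleanly sensitive, remake it with a sequence-checked cassette, or use Venus linked to an FRT-flanked marker if a small scar is acceptable. If you remake it, build both cassette orientations, since one may be less stable at your locus, and use whichever keeps its digest and streptomycin sensitivity after regrowth. Venus still points in the gene's direction.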